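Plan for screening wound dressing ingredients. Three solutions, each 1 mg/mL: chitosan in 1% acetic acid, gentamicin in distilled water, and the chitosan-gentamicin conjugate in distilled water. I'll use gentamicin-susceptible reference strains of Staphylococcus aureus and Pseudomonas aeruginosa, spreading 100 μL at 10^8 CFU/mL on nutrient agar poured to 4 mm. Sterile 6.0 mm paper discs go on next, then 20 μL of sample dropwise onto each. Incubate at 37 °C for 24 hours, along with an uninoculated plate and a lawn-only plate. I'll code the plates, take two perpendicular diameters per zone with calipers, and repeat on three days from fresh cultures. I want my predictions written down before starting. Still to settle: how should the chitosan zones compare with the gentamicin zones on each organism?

Only the chitosan is dissolved in acetic acid, which is itself antibacterial. Each disc gets about 200 μg of acid alongside 20 μg of polymer. That could produce a narrow halo, but the acid is diluted and partly neutralised as it spreads, so it won't rival 20 μg of gentamicin or change the ranking. Chitosan itself will barely move, since it is large, clings to paper and agar, and loses solubility near neutral pH.

My prediction is that chitosan zones will be much smaller than gentamicin zones on both organisms. As rough estimates, chitosan should give 6 mm (no zone) to 10 mm on either, while gentamicin should give 22–30 mm on S. aureus and 18–26 mm on P. aeruginosa.

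I would need an acid-only disc before crediting any small halo to chitosan, and an absent halo wouldn't exclude activity on contact. Either way, genticamin should be clearly ahead on all three days.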